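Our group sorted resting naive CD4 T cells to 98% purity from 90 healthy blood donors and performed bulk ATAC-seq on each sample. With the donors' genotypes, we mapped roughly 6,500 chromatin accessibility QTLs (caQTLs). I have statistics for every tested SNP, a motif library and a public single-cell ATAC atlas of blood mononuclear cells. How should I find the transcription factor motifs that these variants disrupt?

Use one pooled comparison across all your peaks. Pooling loses power when a sample contains several cell types, because a factor active in just one affects few peaks and is diluted by variants from the rest. That situation calls for testing within each cell type's accessible regions. Your libraries come from one sorted cell type in one state, so your peaks already are that cell type's regions. Dividing them with the blood atlas would mostly shrink the counts and add tests.

1. Take the caQTL SNPs within your peaks as the foreground.
2. Take tested, non-associated SNPs from the same peak collection as controls. Matching on allele frequency and GC content is reasonable.
3. Score both alleles against each motif and calculate delta as the score of the more accessible allele minus that of the less accessible allele. For controls, only the absolute difference is needed.
4. Call a motif altered when the absolute delta exceeds 2. The right threshold depends on your scoring scale, so check that the results survive nearby values.
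5. For every motif, tabulate caQTL versus control against altered versus unaltered, and apply Fisher's exact test. Correct across motifs and inspect the counts behind each hit.
6. Group redundant motifs, because several library entries may reflect one factor.
7. Add up delta over the caQTLs for each enriched motif. A positive total links a better match to opening, and a negative total links it to closing.
8. Check which candidate factors are expressed in naive CD4 T cells.

Report the hits as motif families with candidate proteins. An altered match does not establish that the SNP is causal or which family member binds, so follow the strongest leads with binding data or a perturbation.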